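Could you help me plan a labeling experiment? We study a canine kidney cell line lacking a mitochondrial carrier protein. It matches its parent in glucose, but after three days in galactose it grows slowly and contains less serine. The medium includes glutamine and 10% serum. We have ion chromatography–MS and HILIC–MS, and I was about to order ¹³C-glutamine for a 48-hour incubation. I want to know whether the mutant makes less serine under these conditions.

Order [U-¹³C₆]glucose and give it as a brief pulse. Glutamine puts little label into 3-phosphoglycerate (3-PG) even over days, and galactose enters glycolysis slowly. Glucose labels 3-PG within minutes, while a block built up over days can remain visible.

Grow both lines in unlabeled galactose for 72 hours, seeding the mutant more densely to match harvest numbers. Spike concentrated tracer into the existing medium, since a medium change disturbs the cells. Pilot the lowest dose that labels 3-PG well. Quench at least three wells per line at 10 minutes and another three at 30.

Measure 3-PG and phosphoserine by ion chromatography–MS and serine by HILIC–MS. Correct for natural abundance, then divide M+3 by the sum of M+0 through M+3. Strong, similar 3-PG labeling with lower product labeling indicates a block downstream of 3-PG.

This compares the routing of new glucose, so it gives no absolute flux on galactose. Validation is limited, and a rapidly reversed defect could escape you. Check unpulsed wells for accumulated 3-PG and depleted phosphoserine and serine.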